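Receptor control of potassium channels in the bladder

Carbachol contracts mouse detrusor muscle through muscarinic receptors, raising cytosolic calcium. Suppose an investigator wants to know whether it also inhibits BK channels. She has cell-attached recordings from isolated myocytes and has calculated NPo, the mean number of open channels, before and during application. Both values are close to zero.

Hold calcium high before applying the agonist. Add 1 µM ionomycin to a bath containing 1.8 mM calcium, await steady activity, then introduce carbachol while maintaining ionomycin. Fractional inhibition equals 1 − NPo(both drugs)/NPo(ionomycin alone).

Resting patches offer almost nothing to inhibit, and carbachol's calcium rise opposes any suppression. Ionomycin supplies activity and preempts that rise, while sparing calcium-dependent signaling that chelation might disable. Because evidence across tissues is lacking, verify by imaging that calcium climbs no further, and run vehicle controls. The result applies to imposed high calcium.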